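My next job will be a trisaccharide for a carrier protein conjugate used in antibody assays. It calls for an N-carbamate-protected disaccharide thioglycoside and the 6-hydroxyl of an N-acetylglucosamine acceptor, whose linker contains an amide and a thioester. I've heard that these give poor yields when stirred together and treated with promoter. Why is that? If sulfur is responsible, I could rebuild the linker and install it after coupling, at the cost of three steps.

The cause hasn't been established. The promoter might attack the thioester, but the acetamide or linker amide could be interfering instead, so my three extra steps might buy nothing.

I do have a working fix with the present linker. I'll treat the donor alone, in dry dichloromethane at −78 °C, with three equivalents of AgOTf and then one of p-toluenesulfenyl chloride. Once TLC shows it consumed, I'll add 0.9 equivalent of acceptor and warm to −20 °C over an hour. That gives roughly 70%, so I'm keeping the linker and activating the donor first.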